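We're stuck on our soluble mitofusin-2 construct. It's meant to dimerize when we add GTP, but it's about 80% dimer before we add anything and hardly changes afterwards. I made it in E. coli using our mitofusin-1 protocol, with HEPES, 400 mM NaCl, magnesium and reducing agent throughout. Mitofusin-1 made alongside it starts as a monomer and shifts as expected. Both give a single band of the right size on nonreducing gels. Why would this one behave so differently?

Your mitofusin-2 probably dimerized on GTP inside E. coli and still has nucleotide trapped in the interface. Truncated mitofusin-2 turns over GTP and releases GDP much more slowly than mitofusin-1 and stays dimeric after hydrolysis, so its dimers can survive a prep in which mitofusin-1 falls apart. Purifying it in high salt without magnesium should give empty monomer. A domain-swapped or misfolded dimer is the runner-up.

1. Check for nucleotide. Heat both proteins at 50 µM to 95°C for five minutes, spin, and scan the supernatants. One guanine nucleotide per chain gives about 0.7 at 253 nm in a 1 cm path.

2. For the next prep, work at 4°C without magnesium, using 1 M NaCl through lysis and the affinity column, then 800 mM for overnight dialysis. Make both changes, since magnesium stabilizes nucleotide binding and salt probably loosens the dimer. Restore magnesium only at gel filtration, in 20 mM HEPES pH 7.5, 150 mM KCl, 5 mM MgCl2 and 1 mM DTT. Use the monomer promptly, as empty protein may be less stable.

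3. To try rescuing this batch, dialyze overnight at 4°C into magnesium-free buffer with 800 mM NaCl, 10 mM EDTA and 10% glycerol, then rerun gel filtration. If it resists, remove the EDTA, treat overnight with alkaline phosphatase at about 10 U/mg, and repurify.

4. Test the monomer, starting with the 20% you already have. Repeat the nucleotide check, since monomers can also hold GDP. Incubate with 1 mM GTP and 5 mM MgCl2 for an hour or two at 25°C, alongside a no-nucleotide control. GDP with beryllium fluoride is a useful positive control.

If the dimer proves empty, check its mass by SEC-MALS, express at 16 to 18°C, and revisit the truncation boundaries and linker.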